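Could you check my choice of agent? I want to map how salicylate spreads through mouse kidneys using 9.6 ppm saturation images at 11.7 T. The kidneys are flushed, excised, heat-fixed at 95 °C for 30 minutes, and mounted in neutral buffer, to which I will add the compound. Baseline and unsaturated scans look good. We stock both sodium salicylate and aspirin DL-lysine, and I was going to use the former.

Add the sodium salicylate, just as you intended. Aspirin deserves a comparison when it is injected into a living animal, where esterases rapidly expose its phenolic proton and better delivery may let it outshine salicylate itself. Your kidneys have no circulation, and heating has inactivated their enzymes. Aspirin would therefore stay largely invisible, apart from slow spontaneous hydrolysis, whereas salicylate is detectable on arrival. Hold pH and temperature steady, image repeatedly, and map 1 − saturated/unsaturated signal after subtracting its value before the addition.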